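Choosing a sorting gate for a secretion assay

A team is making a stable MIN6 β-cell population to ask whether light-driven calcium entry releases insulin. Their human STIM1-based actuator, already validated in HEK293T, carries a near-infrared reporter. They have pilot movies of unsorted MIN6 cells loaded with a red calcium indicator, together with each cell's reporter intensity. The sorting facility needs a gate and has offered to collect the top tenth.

Collecting the top tenth could enrich the poorest responders and lead to the false conclusion that calcium entry releases no insulin.

Let x be actuator expression and R(x) the mean calcium response at that level. A gate delivers the average of R(x) over the cells it contains, so the top gate is a safe choice only if R never falls. But the actuator conducts no calcium itself. It opens Orai, and raising x supplies no additional channels. Surplus actuator might interfere with scarce channels, or dark activity might inactivate them. Neither explanation is tested, but R can decline even for a tool that works almost uniformly in HEK293T. Since that is established in just one β-cell line, HIT-T15, the team must measure R before gating.

1. To vary channel supply, compare the actuator alone with actuator and human Orai1 on a shared transcript. An all-Drosophila pair also works and is faster, whereas human and fly mixtures fail.
2. To cover x, include everything from barely positive cells upward, whether or not they respond.
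3. To define rest, measure red fluorescence, F0, before any blue light. If using Fura-2, trust only the first ratio frame, since ultraviolet excitation activates LOV2 actuators.
4. To obtain R, evaluate (F − F0)/F0, or the ratio change, at a common time. Start around 100 seconds, or 15 for the fly pair, and let the traces guide adjustments.
5. To find its direction, plot R against reporter intensity, inspect the shape, and run a two-sided correlation test.
6. Because F0 is the denominator, plot it against intensity as well. Look for leak separately through nuclear NFAT in cells fixed without light.
7. If R falls, lower expression or add the channel, confirming that bright cells regain their response. R need only become roughly level.

The gate follows from the curve. With a falling R, collect the dim, responsive range, which is also the route for studying endogenous Orai. With matching channel, brightness should matter little, so collect modest expressers, especially as the fly pair's dark activity increases with dose.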